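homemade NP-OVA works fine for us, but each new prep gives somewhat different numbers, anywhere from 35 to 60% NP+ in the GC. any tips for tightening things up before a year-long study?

Make or buy one batch big enough for the whole study. The likeliest source of variation is the number of NP groups per OVA, which shifts the balance between hapten and carrier responses. At 100 µg per mouse, 200 mice need 20 mg, and I'd make twice that. Pooling several good preps before aliquoting works too.

Dialyze thoroughly, measure protein by an assay such as BCA, and estimate NP loading from absorbance at 430 nm at about pH 8.5. Aim to match a prep you liked. Around 15 to 20 NP per OVA suits NP response size and affinity maturation, but favors NP so strongly that it can hide changes in competition between specificities. If you're studying that, pilot batches near 3 and 9, which should favor OVA and NP respectively in early GCs, and stain for both. Spin out aggregates, store single-use aliquots at minus 80 °C away from light, and test each batch in four or five mice.

If you must make more, fix the protein concentration, pH, reagent ratio and reaction time, and dissolve NP-OSu fresh in anhydrous DMF, since moisture destroys it. Compare old and new batches side by side before switching. If preps with matched loading still differ, check endotoxin and start from low-endotoxin OVA.

Reserve one lot each of alum and NP-PE as well, keeping both refrigerated and never frozen. Staining frozen splenocytes from one immunized pool at each harvest will reveal probe drift. Some mouse variation will remain, so keep the harvest day fixed and include controls in every cohort.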